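When two functions depend on one piece of a molecule, a mutation meant for either may remove both.

Some membrane proteases raise the abundance of a partner protein. Mutating a catalytic aspartate can abolish that effect, apparently implicating cleavage. Yet the aspartate also helps hold and protect the uncut partner, and another mutation that stops cleavage can leave protection intact.

Similarly, the yeast complex that recognises replication origins has a mutant used to block ATP hydrolysis. Under stringent conditions it also loses ATP-stimulated DNA binding, so hydrolysis gets too much credit. Each experiment relies on an unmeasured function having survived.

Exercise.

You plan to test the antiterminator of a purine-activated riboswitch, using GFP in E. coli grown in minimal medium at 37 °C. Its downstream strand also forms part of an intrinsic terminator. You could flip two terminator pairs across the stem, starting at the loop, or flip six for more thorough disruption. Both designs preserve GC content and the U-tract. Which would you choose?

Solution. The flipped bases, like the aspartate, have two jobs, and termination is the one assumed to survive. Unlike the protein cases, however, extra damage would hide the expected effect. A leaky terminator makes cells bright even with the antiterminator destroyed, inviting you to reject a sound model.

Start with two. As few as four loop-end flips can impair termination despite unchanged pairing, GC content and U-tract, and nobody knows why. Place your mutant in a series that adds one flip at a time from each end of the shared segment. Test every hairpin again with the aptamer and upstream antiterminator strand deleted. Rely on the smallest mutants that terminate like wild type alone and keep the full switch dark with and without ligand.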